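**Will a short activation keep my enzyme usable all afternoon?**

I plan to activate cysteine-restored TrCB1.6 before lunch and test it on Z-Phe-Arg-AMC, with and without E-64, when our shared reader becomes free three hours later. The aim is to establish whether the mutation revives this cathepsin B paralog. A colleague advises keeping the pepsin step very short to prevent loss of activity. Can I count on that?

No. Short activation catches the activity maximum, which arrives within five minutes, but it has not been shown to cure this mutant's instability.

**Adjust the schedule.** Move activation next to your reader booking. Use 1 U of immobilized pepsin for each 3.3 µg of protein at pH 4 and room temperature, stop early samples with 10 µM pepstatin A, and pick the most active time point. Compare a fresh aliquot with one left standing. If the signal fades, immediate assay is the first remedy to try.

**Keep decay out of the inhibition measurement.** Give E-64 and vehicle samples the same 15-minute preincubation. Expect 100 µM E-64 to leave about a third of the activity, for reasons still unknown. Complete inhibition is therefore the wrong requirement for success, however quickly you work.

**Decide from matched controls.** Take the inactive glycine parent and a pepsin-only mock through the same steps on the same schedule. An active parent calls for a fresh purification. Cleavage by the mutant, with both controls at background, means you should score the enzyme as revived.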